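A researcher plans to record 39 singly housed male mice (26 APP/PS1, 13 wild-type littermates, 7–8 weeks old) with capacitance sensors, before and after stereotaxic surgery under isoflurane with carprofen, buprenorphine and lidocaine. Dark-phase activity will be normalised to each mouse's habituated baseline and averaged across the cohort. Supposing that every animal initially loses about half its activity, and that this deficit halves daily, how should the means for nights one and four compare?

I start with what capacitance monitoring was built for: mice moving over electrodes beneath a cage floor. It relies on a water-rich body disturbing the field, reasonably dry bedding and, for individual readings, one animal per cage. These singly housed young adults fit that well. A little postoperative weight loss could weaken the signal, but hardly enough to imitate a halving of movement.

I do wonder about pooling the genotypes, since APP/PS1 mice might differ in activity or recovery and make up two thirds of the cohort. Dividing by each mouse's own baseline removes differences in usual activity, though. At 7–8 weeks they also have little or no plaque burden, so I would not expect a large difference in recovery. More decisively, the supposition gives every animal the same proportional deficit and recovery rate, so any mixture of genotypes yields the same mean.

Buprenorphine can stimulate locomotion in mice, which could mask some early suppression. That matters if activity is being read as a measure of pain, but the assumed loss already describes the net effect of surgery, anaesthesia and drugs.

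Taking night one as the initial deficit, I get losses of 50%, 25%, 12.5% and 6.25% over four nights. The cohort mean should therefore be about 50% of baseline on night one and about 94% on night four. That is a rise of roughly 44 percentage points, to nearly 1.9 times the first night's activity, with one eighth of the original deficit remaining.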